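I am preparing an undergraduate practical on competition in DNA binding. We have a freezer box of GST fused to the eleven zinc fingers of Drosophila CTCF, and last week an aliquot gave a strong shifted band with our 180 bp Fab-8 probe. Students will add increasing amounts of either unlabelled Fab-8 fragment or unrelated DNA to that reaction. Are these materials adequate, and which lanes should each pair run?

Yes, use what is in the freezer. The choice of construct becomes a concern when you screen untested sequences, because the fingers of fly CTCF can miss sites that the whole protein binds. Your students will study one probe that this very preparation already shifts, so there is no need to purify full-length protein.

Have each pair run probe alone, probe with GST, and probe with the fusion. Then add lanes containing the fusion with 10-fold, 50-fold and 100-fold molar excesses of unlabelled Fab-8, and a matching series with unrelated DNA of similar length. Choose a protein amount that leaves some probe free, since surplus protein masks competition. Mix competitor and probe before adding protein, keep zinc and poly(dI-dC) constant, and allow 15 minutes at room temperature before loading a cold native gel.

Specific binding should fade as unlabelled Fab-8 increases and largely survive the unrelated DNA. Students can read that pattern in the ordinary way, as sequence-specific recognition by the zinc-finger domain in vitro.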